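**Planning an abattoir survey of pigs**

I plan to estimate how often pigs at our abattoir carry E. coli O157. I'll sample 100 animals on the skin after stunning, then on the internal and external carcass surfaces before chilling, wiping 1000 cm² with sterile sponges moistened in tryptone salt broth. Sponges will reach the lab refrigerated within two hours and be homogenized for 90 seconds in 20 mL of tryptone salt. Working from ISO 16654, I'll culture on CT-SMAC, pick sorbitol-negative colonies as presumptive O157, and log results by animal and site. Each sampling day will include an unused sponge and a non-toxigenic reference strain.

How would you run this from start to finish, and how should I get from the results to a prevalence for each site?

Sorbitol-negative colonies are only candidates. Proteus, Hafnia and other E. coli can look similar on CT-SMAC, and O157 is uncommon in pigs, so mimics could easily outnumber true positives. Neither daily control would reveal this, so you need the standard's confirmation steps as well as its enrichment.

1. Tag each carcass, use a fresh sponge per site, and transport and homogenize as planned.
2. Enrich in nine volumes of modified tryptone soya broth with novobiocin at 41.5 °C.
3. Perform immunomagnetic separation at 6 hours and again at 18 to 24 hours.
4. Plate on CT-SMAC and a second selective agar, and incubate overnight at 37 °C.
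5. Purify up to five typical colonies per plate, then test indole and O157 agglutination, excluding autoagglutination. Add stx PCR if toxigenicity matters.

For each site, divide confirmed-positive animals by animals validly tested, and give an exact 95% interval. For example, 2/100 is 2% (about 0.2 to 7%), with wider uncertainty if pigs share farms. Report this as surface contamination, since intestinal carriage requires fecal sampling.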